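You might conclude, dear colleague, from recordings of week-old mouse cerebellar cultures, that knocking down the protein DPP6 hardly affects resting conductance. You would be wrong, because the effect is much larger after two weeks, probably as the neurons mature, although longer knockdown may also matter.

Similarly, Toxoplasma parasites with defective mitochondrial DNA repair seem killed by atovaquone after a week, since they have cleared no patches in their host cells. Survivors simply grow slowly, and patches appear by about day twelve. Both verdicts arrive before the evidence can.

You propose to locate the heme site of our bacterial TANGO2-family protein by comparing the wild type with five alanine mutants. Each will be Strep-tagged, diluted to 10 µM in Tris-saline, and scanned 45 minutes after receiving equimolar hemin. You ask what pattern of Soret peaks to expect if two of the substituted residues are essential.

Your plan also scores everything at one early moment, when delayed and disabled look alike. Wild type is your surviving parasite, and its peak the patch yet to appear. You may see little signal from any of the six, which would hide the two essential residues.

A protein like ours can need over four hours with ferric hemin. Unlike those cells, it also offers a chemical shortcut: DTT gives an earlier, larger peak, for reasons still unsettled.

Please run wild type and mutants with and without 5 mM fresh DTT, in darkness at 20 °C, scanning hourly for six hours. Subtract equally aged hemin-only and protein-only controls. Call a mutant defective only if it is folded and its 412 nm signal stays low well after the wild type's has levelled off.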